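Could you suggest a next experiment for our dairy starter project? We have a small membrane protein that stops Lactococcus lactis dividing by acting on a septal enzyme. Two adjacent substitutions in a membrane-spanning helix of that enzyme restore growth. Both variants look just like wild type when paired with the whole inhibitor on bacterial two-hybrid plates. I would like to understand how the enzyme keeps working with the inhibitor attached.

You have not yet shown that it is attached in Lactococcus. Whole proteins can give unchanged colour even when recruitment fails.

Make each variant the sole copy at its native locus, then score fluorescent inhibitor at independently marked septa. Confirm comparable amounts of intact fusion.

Next, seek a stable inhibitor fragment that reaches septa, whether or not it blocks division. Repeat your plates with fragment and whole protein side by side.

Lost localization and weaker fragment binding, with normal uninduced cell length, support failed recruitment. Study tolerance if the inhibitor still arrives.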